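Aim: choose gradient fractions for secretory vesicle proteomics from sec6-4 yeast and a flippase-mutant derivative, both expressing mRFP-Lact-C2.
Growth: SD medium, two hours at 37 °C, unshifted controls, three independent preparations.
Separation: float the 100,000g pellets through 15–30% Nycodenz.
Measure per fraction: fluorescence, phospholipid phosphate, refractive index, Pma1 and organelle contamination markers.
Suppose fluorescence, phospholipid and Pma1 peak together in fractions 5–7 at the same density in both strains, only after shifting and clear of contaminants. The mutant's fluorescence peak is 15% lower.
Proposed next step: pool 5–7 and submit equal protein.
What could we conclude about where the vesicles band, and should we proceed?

Lact-C2 reports phosphatidylserine exposed on the cytosolic face of a membrane, and a flippase mutation can change that exposure. Fluorescence alone would therefore be an uncertain guide to vesicles in the mutant, since a poorly labelled population could band elsewhere and be overlooked.

Here, however, the position does not rest on the probe. Phospholipid phosphate measures membrane regardless of which leaflet holds the phosphatidylserine, and Pma1 independently follows secretory cargo. Both peak with the fluorescence in fractions 5–7. The refractive indices also place the peak at the same density in both strains, which rules out the concern that matching fraction numbers conceal different gradients or a substantial shift in buoyancy.

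Pma1 also resides in the plasma membrane, so fragments of that membrane or other organelles might imitate a vesicle peak. Yet the peak appears only after the shift that blocks exocytosis in sec6-4 cells, and it is clear of the contamination markers. Together these observations make contaminating membrane an unlikely explanation, although trace contaminants will be detectable in any sensitive proteomic analysis.

The 15% reduction in fluorescence could reflect less exposed phosphatidylserine, less probe, fewer recovered vesicles or ordinary variation among preparations. It does not by itself demonstrate either a flipping defect or reduced vesicle production. None of these explanations moves the band, so distinguishing them would not alter the choice of fractions. Loading equal protein also compensates for a modest difference in yield, with the resulting comparison describing relative composition rather than vesicle number per cell.

Yeast makes more than one class of secretory vesicle, and the evidence applies specifically to the population carrying Pma1 and anything that bands with it. That defines what is being sampled without undermining the comparison, because the same population is identified in each strain.

The supported conclusion is that these vesicles band in fractions 5–7 at the same density in both strains. Pool those fractions within each of the three preparations per strain and submit equal protein.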